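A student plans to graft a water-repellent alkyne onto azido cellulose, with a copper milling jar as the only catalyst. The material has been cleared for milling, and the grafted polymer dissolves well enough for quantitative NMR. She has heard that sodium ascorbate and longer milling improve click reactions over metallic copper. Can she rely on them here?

**What happens without them?**

A capable catalyst can look useless. Over copper mesh alone, a bulky tetraphenylethene azide and propiolamide give about 10% yield in three hours.

**How dependable is the remedy?**

For that pair, ascorbate roughly triples the yield, and continuing to eight hours more than doubles it again. Cellulose in a copper jar may respond differently.

**What should she do?**

Mill with and without 1.0 equivalent of ascorbate, measuring grafting against an internal NMR standard at three and eight hours. Adopt each change that clearly helps, and replace the copper source if both eight-hour yields stay low.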